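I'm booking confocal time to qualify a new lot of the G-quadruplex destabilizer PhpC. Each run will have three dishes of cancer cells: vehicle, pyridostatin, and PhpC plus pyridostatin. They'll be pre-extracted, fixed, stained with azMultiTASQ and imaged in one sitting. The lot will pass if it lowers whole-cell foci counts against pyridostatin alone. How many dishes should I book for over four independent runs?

Laser drift between bookings needn't trouble you, since each run is imaged together. Your pass rule, though, relies on a reagent pushing the readout in just one direction. Where it both dampens a response and raises the unstimulated signal, the net change can be nil or upward even at full potency.

You could therefore reject perfectly good PhpC, particularly as whole-cell counts include the cytoplasm. With your staining method, PhpC by itself can give roughly 4.5 times as many foci there, and 1.5 times as many in the nucleus. Those figures are tentative, and there is no established explanation.

Book for sixteen dishes, adding one per run with only 20 µM PhpC for five hours. The combination gets the same, with 2 µM pyridostatin for the last four. Score nucleus and cytoplasm separately, and rewrite the rule: pyridostatin must clearly raise counts over vehicle, and must raise them less over PhpC alone, in both fold and absolute terms.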